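How often is the answer in the fraction nobody keeps? I've been reading about BAFF, an immune protein whose receptor-coated particles fall out of solution when chilled. The reason is unknown. Saving only the liquid loses them, although warming the pellet brings them back intact.

Then there are amyloid extracts from mouse brains. A strain with diffuse plaques can go from the highest aggregate reading to the lowest when spun harder, probably as plaque fragments sediment. Both results depend on where a separation happens to put the target.

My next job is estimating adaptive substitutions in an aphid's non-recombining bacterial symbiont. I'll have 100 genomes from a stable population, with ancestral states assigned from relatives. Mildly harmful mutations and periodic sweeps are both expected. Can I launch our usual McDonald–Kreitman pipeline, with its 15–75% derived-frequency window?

That ceiling is my separation, and nearly fixed variants are what I'd tip away. They should reveal harmful mutations riding sweeps to fixation. Without them I'd probably subtract too few non-adaptive changes and claim too much adaptation. Support comes from simulations, so I need to check these genomes.

Before launching, I'll bootstrap the difference in non-synonymous/(synonymous + 1) between variants below 15% and those at 15–75%. If it is clearly positive, and so is the usual estimate, I'll assume hitchhiking and extend the window to all unfixed variants from 15%. Unlike warming a pellet, this can backfire: a difference near zero with surplus high-frequency protein variants suggests clonal interference, where 15–75% is better. If background selection dominates, I'll consider asymptotic extrapolation. Either way, I'll record both windows.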